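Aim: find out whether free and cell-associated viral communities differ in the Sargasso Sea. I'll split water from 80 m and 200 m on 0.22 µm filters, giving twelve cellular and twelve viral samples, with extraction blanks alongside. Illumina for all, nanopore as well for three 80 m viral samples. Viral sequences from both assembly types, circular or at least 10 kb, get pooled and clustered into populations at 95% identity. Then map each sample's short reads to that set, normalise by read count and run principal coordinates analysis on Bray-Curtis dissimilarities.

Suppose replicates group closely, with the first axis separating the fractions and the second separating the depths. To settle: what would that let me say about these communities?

The obvious reading is that free and cell-associated viral communities differ in composition, with fraction the strongest pattern and depth the next.

Could having long reads only from the 80 m viral samples create that pattern? They will make the reference richer in that group's viruses. However, every sample is scored with Illumina reads against the same pooled set, so identical communities would give matching profiles wherever the references came from. For a nanopore-derived population to separate samples, it must actually recruit reads differently among them. Uneven representation can alter the distances and the variance on each axis, and would flatter richness in that group, but it won't create distinct, tightly replicated clusters from one community.

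The reading therefore holds. Taking abundances as shares of mapped viral reads, I can say that the recovered populations occur in different proportions in the filtrate and the filter-retained material, and also differ between 80 m and 200 m. Sampling either fraction alone would give an incomplete picture of the viruses at this site.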